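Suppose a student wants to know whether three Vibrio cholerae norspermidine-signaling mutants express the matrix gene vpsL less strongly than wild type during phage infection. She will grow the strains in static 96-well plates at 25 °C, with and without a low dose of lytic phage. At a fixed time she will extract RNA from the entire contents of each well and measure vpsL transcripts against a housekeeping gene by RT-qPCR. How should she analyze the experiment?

She should use standard relative quantification and compare each mutant with wild type under the same treatment.

Question 1. Does she need a control to keep cell clumps from being counted as biofilm?

She does not. That concern arises when brightfield images are thresholded and the dark objects are called biofilm. At least one lytic phage makes some V. cholerae mutants, including norspermidine-signaling mutants, form aggregates that wild type does not. These do not require the matrix polysaccharide VPS, so an imaging study should test whether its pipeline scores an infected VPS-null strain. Her measurement uses RNA from the whole well and has no mask. Cells contribute their transcripts whether they are free, attached or clumped.

Question 2. What steps should she follow?

First, she should harvest independent replicate cultures at the same time, stabilize the RNA promptly and extract all samples alike. Next, she should treat with DNase and include controls lacking reverse transcriptase and lacking template, which reveal leftover DNA and contamination. She should confirm that both primer pairs amplify with efficiencies close to 100% and that the housekeeping transcript is a stable reference across strains and treatments, as in any infection experiment.

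For each sample, she then calculates ΔCt = Ct(vpsL) − Ct(housekeeping gene). Subtracting the mean ΔCt of wild type under the same treatment gives ΔΔCt, and relative expression is 2^(−ΔΔCt). Statistical comparisons belong on the ΔCt values from independent cultures.

Question 3. What can she conclude from the result?

A value reliably below one means that the mutant has less vpsL transcript, relative to the reference, than wild type. The uninfected wells show whether that difference also exists without phage. Because her question concerns expression, this answers it directly. She should run the RT-qPCR as planned and report the fold changes with confidence intervals, without any correction for aggregates.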